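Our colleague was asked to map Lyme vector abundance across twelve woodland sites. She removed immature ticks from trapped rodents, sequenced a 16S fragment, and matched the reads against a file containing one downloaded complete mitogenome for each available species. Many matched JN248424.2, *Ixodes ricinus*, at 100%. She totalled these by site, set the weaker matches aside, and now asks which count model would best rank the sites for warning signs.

The counts need checking before any model is fitted. Although JN248424.2 is labelled *I. ricinus*, its 16S region matches *I. acuminatus*, which also feeds on rodents. Her map could therefore show the wrong tick, with real *I. ricinus* among the discarded matches. Tightening the identity threshold would only preserve the mistake.

She should list the ticks plausible on these hosts locally, including synonyms, and see which lack 16S references. A missing species cannot produce a competing hit. For each species, she needs several independent sequences, preferably from morphologically identified vouchers, and should sequence her own where none exist.

The decisive step is to trim all references, including mitogenomes, to her amplicon and build a bootstrapped maximum-likelihood tree with her reads. Any reference that falls away from independently identified members of its species should be withheld pending verification.

She can then reassign every tick, confirm with morphology and COI, and leave conflicts provisional. The site ranking should be modelled from those revised counts.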